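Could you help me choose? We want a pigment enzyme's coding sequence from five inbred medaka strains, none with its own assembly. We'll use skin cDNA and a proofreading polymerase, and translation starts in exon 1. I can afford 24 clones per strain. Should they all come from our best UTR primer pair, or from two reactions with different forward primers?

Split them. The reason starts with what your clones represent: whatever one copying step lets through. When such a step recovers some sequences poorly, heavier sampling just describes the distorted pool more precisely. Bacterial genomes assembled from short unpaired reads can lack many transfer RNA genes, because repeats longer than a read drop out, and extra depth doesn't restore them.

Your filter is the primer pair, and extra clones are your extra depth. An easily amplified minor transcript could win the count and become the strain's recorded sequence.

In plants, the primer can decide the majority clone even in an inbred line, because duplicated first exons with different 5′ UTRs can amplify very unequally. That is only a suspicion for your fish, but a cheap one to check. Design two non-overlapping forward primers, one near the start codon and one farther up the UTR. Run each separately with the same reverse primer on every strain, sequence twelve clones per reaction, and keep separate tallies. Accept one sequence if both support it and no alternative recurs, splice variants aside. Otherwise, sequence the locus and its upstream region, and assign each form to a genomic copy before choosing.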